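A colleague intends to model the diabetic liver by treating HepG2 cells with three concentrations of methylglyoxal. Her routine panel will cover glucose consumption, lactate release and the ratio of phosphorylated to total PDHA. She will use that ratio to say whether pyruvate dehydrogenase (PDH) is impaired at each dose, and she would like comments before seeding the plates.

The panel needs a direct measure of catalysis. Methylglyoxal can depress cellular PDH activity while phosphorylation shows no increase, so the ratio could pass an impaired enzyme as normal. Findings vary from lab to lab, which makes a check at her own doses necessary.

For every concentration and the untreated control, she should take the blot sample and a mitochondrial lysate from one harvest. In the lysate, she should measure pyruvate-driven NADH formation with 0.2 mM GNE-140 present to suppress lactate dehydrogenase. Parallel plates can supply PEG exchange, a band-shift test for reversibly oxidized cysteines, with the blot probed for the PDH subunit DLAT.

Why would the enzyme slow without gaining phosphate? Oxidation of DLAT cysteines inhibits the complex independently of phosphorylation. That is how peroxide acts, and it is the likely route here, since DLAT oxidation and activity run inversely across treatments.

She can keep the ratio as a directional readout if it moves opposite to activity. If activity sinks while the ratio holds or declines, she should report activity and process the DLAT plates.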